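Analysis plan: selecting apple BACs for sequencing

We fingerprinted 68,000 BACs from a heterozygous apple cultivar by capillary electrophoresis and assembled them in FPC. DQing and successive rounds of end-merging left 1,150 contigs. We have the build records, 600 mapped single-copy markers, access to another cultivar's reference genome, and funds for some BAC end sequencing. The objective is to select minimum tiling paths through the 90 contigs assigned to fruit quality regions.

The usual preparation is to review the weakest end-merges, but this misses false joins made in the stringent initial build. The DQer only retries contigs at stricter cutoffs, so strongly supported false joins persist with their questionable (Q) clones. Tiling across one would send unrelated DNA for sequencing.

Before selecting clones, we will take these steps.

1. We will rank contigs by Q clones divided by total clones, starting above roughly 20% and adding any with conflicting linkage groups.
2. We will align repeat-masked BAC ends from along each candidate, retaining unambiguous, consistently oriented pairs within twice the mean insert length.
3. We will declare a chimera when two chromosomes each anchor at least two clones, and also examine distant clusters within chromosomes.
4. We will rebuild confirmed chimeras more stringently. Most may survive even 1e-60, and those will be split by their anchors.
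5. We will tile each piece once it maps to one region.

Experience with Q ranking differs among laboratories. We will therefore also anchor random low-Q contigs and late merges, widening the search if they fail comparably often.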